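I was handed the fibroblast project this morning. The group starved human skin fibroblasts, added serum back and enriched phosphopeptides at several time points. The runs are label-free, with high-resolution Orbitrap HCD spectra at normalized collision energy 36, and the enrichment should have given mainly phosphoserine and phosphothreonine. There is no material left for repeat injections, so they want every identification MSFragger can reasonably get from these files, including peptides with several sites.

My instinct is to combine variable phosphate with labile offsets, but at 36 few fragments keep their phosphate, so intact candidates contribute little. Dropping them should buy me around 15% more matches. Near 25, I'd expect a tie.

I'll therefore delete variable phosphate and run labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899, plus delta mass localization and a −18.01056 fragment remainder. Do multisite peptides need an exception? No, their stripped fragments and summed offset give me the sequence. I'll place the sites afterward using PTMProphet's lability mode.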